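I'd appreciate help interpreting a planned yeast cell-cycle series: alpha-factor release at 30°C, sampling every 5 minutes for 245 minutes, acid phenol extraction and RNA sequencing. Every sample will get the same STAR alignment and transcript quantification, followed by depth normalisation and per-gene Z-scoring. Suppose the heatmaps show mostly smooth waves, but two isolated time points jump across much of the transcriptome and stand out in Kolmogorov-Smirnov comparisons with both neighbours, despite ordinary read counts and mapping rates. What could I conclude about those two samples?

Cell-cycle transcription moves particular groups of genes in successive waves, and imperfect synchrony spreads those waves over several five-minute samples. A jump across much of the transcriptome that vanishes five minutes later fits that biology poorly. Ordinary read counts and mapping rates don't clear the samples, because partly degraded RNA or a biased library can still sequence and map well.

Could the alignment or quantification software have made the spikes? It applies the same reference and rules to every sample, with no knowledge of time order, so its biases should be shared by neighbouring samples with nearly identical RNA. To shift thousands of genes in just two libraries, it would need something already different about their reads. Switching tools is therefore unlikely to change your interpretation.

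You can conclude that these two samples are very probably technical outliers arising during harvesting, extraction or library preparation, although these comparisons won't identify the step. Exclude them, or interpolate from their neighbours if your analysis needs even spacing, report that you did so, and interpret the waves from the remaining 48 time points.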